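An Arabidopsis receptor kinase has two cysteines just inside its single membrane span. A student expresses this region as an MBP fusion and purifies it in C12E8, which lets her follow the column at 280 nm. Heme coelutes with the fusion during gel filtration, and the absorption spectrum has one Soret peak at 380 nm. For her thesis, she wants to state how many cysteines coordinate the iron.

**Does this spectrum justify writing "one cysteine"?**

It suggests one thiolate under these conditions only. Detergent can displace a ligand without releasing heme, so she could be undercounting. Transparency at 280 nm says nothing about whether C12E8 preserves the site.

**Which experiment should come before the assignment?**

She should divide one membrane batch between her current procedure and fresh Triton X-100, using 1% Triton for extraction and 0.1% throughout amylose purification. Each eluate is scanned against matching buffer. Triton obscures 280 nm but leaves the Soret region readable, so protein needs a separate assay. Paired peaks around 370 and 450 nm would point to two thiolates.

**What should she do with either outcome?**

If only one detergent gives paired peaks, she should use it to compare wild-type and cysteine-mutant band shapes, and report the disagreement. Agreement would strengthen her original reading and is quite possible, because the effect is sparsely documented and does not affect every protein. Either way, thiolate ligation needs confirmation by electron paramagnetic resonance, and coordination in the plant remains unknown.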